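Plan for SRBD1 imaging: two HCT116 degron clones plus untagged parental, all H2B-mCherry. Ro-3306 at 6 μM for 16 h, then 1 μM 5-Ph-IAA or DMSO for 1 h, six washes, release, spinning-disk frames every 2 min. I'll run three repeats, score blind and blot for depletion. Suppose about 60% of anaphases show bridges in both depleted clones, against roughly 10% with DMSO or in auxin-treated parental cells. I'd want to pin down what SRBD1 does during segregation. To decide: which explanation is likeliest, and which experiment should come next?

Your timing tells you a lot. SRBD1 is removed after bulk replication, so a sixfold rise in bridges points to a requirement in late G2 or mitosis. Agreement between two clones, with normal auxin-treated parental cells, makes a clonal quirk or ligand toxicity unlikely.

I did consider whether sixteen hours of CDK1 inhibition sensitises the cells. Prolonged arrest can disturb the following mitosis, but your controls share it and stay near 10%. To overturn the conclusion, SRBD1 would have to be largely dispensable normally yet needed in half the cells after arrest. Some inflation of the frequency is plausible, but creation of the whole phenotype is much less so. You can check cheaply by depleting asynchronous cells and scoring those entering mitosis over the next few hours.

The other concern is that H2B bridges look similar whether they arise from catenation, poor condensation, unfinished replication or chromosome fusions. Replication defects or fusions would have to appear in half the cells after just an hour of depletion in G2, which is a stretch. Attachment errors would more typically give lagging chromosomes. Condensation and decatenation are harder to separate because they depend on each other.

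My leading explanation is that SRBD1 helps resolve sister chromatids as chromosomes condense, most likely by supporting topoisomerase IIα-mediated decatenation, directly or through condensin-dependent organisation. Next, I'd use the same depletion schedule and quantify topoisomerase IIα and SMC2 on prometaphase chromosomes, alongside chromosome shape and sister resolution, with low-dose ICRF-193 as a reference for failed decatenation. Reduced topoisomerase IIα with retained SMC2 would favour a recruitment defect, while disturbed SMC2 would implicate condensin. If both are normal, test decatenation activity, since localisation doesn't prove function. Follow that with depletion after condensation, in nocodazole-arrested cells, to learn whether SRBD1 acts only while chromosomes are being built or is still needed at anaphase.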